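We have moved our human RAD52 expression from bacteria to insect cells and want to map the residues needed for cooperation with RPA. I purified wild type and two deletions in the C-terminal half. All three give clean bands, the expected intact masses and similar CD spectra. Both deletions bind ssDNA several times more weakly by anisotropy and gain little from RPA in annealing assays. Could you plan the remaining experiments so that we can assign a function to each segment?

First find out whether you are comparing the same assembly. Recombinant RAD52 can form open rings of ten or fewer subunits and closed rings of eleven, which match by SDS-PAGE, intact mass and CD. Closed rings can bind ssDNA roughly tenfold more weakly and lack RPA stimulation. C-terminal deletions can favor closure, so your mutants could look defective while their open rings work normally. Results vary between labs, and some preparations are entirely closed, so check all three of yours.

1. Run each on Resource S in 25 mM HEPES pH 7.0 with reductant, using a 0.2–0.6 M NaCl gradient. Open rings elute first. Do not rely on gel filtration to separate them.
2. Identify each peak by electron microscopy class averages, since deletions alter charge. Mass photometry cannot make this distinction.
3. If both forms appear, fit two Gaussians to the absorbance trace. With heights A and widths σ, the open fraction is f = A₁σ₁/(A₁σ₁ + A₂σ₂). Report it for each construct.
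4. To collect the forms, hold the salt where the first peak elutes, about 0.28 M for untagged wild type, for five column volumes, then resume. Gel-filter the pools separately, and rerun stored material to check stability.
5. Repeat the binding comparison open with open, at equal ring concentrations. This is the decisive experiment. Count ten subunits per open ring, or eleven if you must compare closed pools. These concentrations are nominal, since rings can dissociate when dilute.
6. Measure annealing with and without RPA in magnesium-containing buffer. Use strands near 70 nucleotides, because 40-mers miss the stimulation. Start with about 0.3 nM strands and RPA, and titrate from below one ring per strand, since excess RAD52 inhibits.

A defect that vanishes after separation points to control of ring opening. One that survives in open rings suggests another role, which needs a direct binding test. A segment can do both. Closed rings may be an overexpression artifact, so a changed ratio alone establishes no cellular function.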